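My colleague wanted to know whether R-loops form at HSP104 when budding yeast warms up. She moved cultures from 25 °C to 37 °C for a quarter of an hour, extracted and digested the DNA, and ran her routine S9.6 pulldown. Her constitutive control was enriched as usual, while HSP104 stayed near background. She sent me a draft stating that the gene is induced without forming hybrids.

A hybrid appears in such data only if it survives DNA preparation, and those at freshly activated genes may be too fragile. Her control at another locus therefore cannot support the claim. I recommended R-ChIP: express tagged RNase H1, crosslink with formaldehyde at 37 °C before spinning down, immunoprecipitate the enzyme and quantify HSP104. Enrichment over unheated cells, heated empty-vector cells and an intergenic site would indirectly indicate hybrids. Instability remains an inference from little evidence, so she should let this measurement inform the sentence before she rewrites it.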